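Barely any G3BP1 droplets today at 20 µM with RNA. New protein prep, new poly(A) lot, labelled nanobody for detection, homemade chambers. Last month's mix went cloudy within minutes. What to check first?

First, repeat last month's recipe in a tube without nanobody and put a drop on a slide under brightfield. If it clouds, the nanobody or chambers are at fault. If it stays clear, I'd suspect the protein prep or its buffer, then the RNA. Cross old and new protein with old and new poly(A) if you have leftovers.

1. Extra salt may be coming in with the protein. G3BP1 condensation is very salt sensitive, and a more dilute stock brings more storage buffer. Calculate the final concentration, match last month's pH, and try 50, 100 and 150 mM NaCl.

2. The protein itself may differ. Run a gel, since clipping of the C-terminal RGG region weakens RNA binding, and check that any tag was cleaved as before. A260/A280 should be near 0.6. Much higher suggests bound nucleic acid, which also inflates your concentration estimate. A high-salt wash and heparin column should remove it.

3. The poly(A) may be shorter or at a different concentration. Lots vary widely, and both short RNA and excess RNA work against droplets. Measure A260, compare lots on a denaturing gel, and titrate from about 10 to 300 ng/µL.

4. The nanobody may be interfering, particularly if it affects dimerisation or RNA binding. An epitope far from those domains doesn't rule this out. If adding it clears a cloudy tube and its buffer alone doesn't, drop to 50 to 100 nM or use about 2% directly labelled G3BP1.

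5. Droplets may be spreading on the glass. A cloudy tube with an empty chamber points here. Look for a fluorescent film on the coverslip, and passivate with PEG or 1 mg/mL BSA.

If everything stays clear, try low salt with a few percent PEG 8000. Droplets there suggest a shifted phase boundary, while none would send me back to purification. Once it works, freeze reference aliquots of both protein and RNA for testing future batches.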